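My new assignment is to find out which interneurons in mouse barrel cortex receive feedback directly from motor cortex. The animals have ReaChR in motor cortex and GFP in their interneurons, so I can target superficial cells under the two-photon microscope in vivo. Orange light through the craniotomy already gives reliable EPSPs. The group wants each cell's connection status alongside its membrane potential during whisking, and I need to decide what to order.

My first thought was TTX plus 4-AP, as for slices. But 4-AP is there to rescue release, and brightly lit terminals in a living brain keep releasing in TTX. I can leave the convulsant off the order.

What I do need is enough TTX for a 1 mM topical solution, about a thousand times bath strength. With less, deep cells might keep firing and give me false connections.

For roughly 15 interneurons, I will measure onset with 2 ms pulses (20 mW, 400 µm spot), add TTX, verify that injected current cannot trigger spikes, and stimulate again. An EPSP that stays means a connection. One that goes means none detectable, though I could miss weak ones. I also want NBQX (20 mM) and AP5 (30 mM) to confirm that a few survivors are synaptic.

TTX would ruin the whisking data, so those cells get judged by onset alone, with the light unchanged. I expect a boundary near 5 ms, but I'll trust it for these interneurons only if my two calibration groups barely overlap.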